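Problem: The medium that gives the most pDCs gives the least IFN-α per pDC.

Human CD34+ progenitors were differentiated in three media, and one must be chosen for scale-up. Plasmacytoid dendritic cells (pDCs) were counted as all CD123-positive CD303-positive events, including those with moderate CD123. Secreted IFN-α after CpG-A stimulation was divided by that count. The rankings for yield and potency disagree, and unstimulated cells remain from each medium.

Likely cause: The denominator may include CD123-intermediate cells that capture CD303 antibody nonspecifically, probably via CD64. A medium favoring them looks productive but weak. Routine Fc blocking can leave this binding intact, and fluorescence-minus-one controls miss it because they omit the antibody.

Remedy:

1. Divide cells from each medium among no block, your current block, purified human IgG, TruStain FcX, and IgG plus FcX. The combination is the essential tube. For cyanine tandems, also try IgG plus monocyte blocker.
2. Begin with 2.5 µL per blocker in 50 µL total, titrating the IgG. Leave for 15 minutes at room temperature and add antibodies without washing.
3. Among live, lineage-negative, CD11c-negative cells, find the condition that removes intermediate-cell CD303 signal but spares CD123-high staining.
4. Recalculate yield from CD123-high cells retaining CD303, correct the IFN-α denominator, and rank the media again.

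Caution: Support comes from one cord blood protocol and few donors, so let your own comparison decide. Verify any persistent intermediate signal by measuring CLEC4C mRNA in sorted subsets.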